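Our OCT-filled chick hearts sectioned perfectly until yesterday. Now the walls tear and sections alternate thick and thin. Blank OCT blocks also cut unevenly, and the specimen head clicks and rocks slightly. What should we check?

Check the specimen head first, because something there is almost certainly loose. Play lets the block move away from the blade on one pass and take a thick slice on the next. Since blank OCT also cuts badly, your hearts and filling method are unlikely to be at fault.

Lock the handwheel and remove the blade. Take out the chuck, clear any ice or OCT from its stem and socket, then reseat it and tighten both the chuck clamp and the orientation lock. Try another chuck to rule out a bent stem. While you are there, clean and secure the blade holder and its base, then fit a fresh blade at the usual angle.

Test a blank block at 10 µm and about -20 °C. Once you get a run of even sections without clicking, try your least valuable heart, retracting first because the alignment may have shifted.

If the lock will not tighten, ice may be obstructing it, so defrost and dry it according to the manual. If the head still rocks when locked, stop and call the service engineer, as the joint or advance mechanism may be worn. Keep the blocks wrapped at -80 °C and borrow another cryostat meanwhile.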